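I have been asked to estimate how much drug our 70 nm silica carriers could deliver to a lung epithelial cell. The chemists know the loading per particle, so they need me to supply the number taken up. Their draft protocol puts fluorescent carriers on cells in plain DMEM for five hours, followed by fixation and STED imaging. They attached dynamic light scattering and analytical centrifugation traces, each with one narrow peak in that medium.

Silica that stays dispersed in serum-free liquid can still gather into micrometre-sized masses on cell membranes. Neither trace involved a cell, so neither settles whether I can count anything. Such masses would saturate the avalanche photodiodes, and turning down the excitation would lose the single carriers. Watershed would have no intensity dips to cut along. I would have no usable number to multiply by the loading.

I will therefore change the exposure to DMEM with 10% fetal bovine serum. Adsorbed proteins probably keep the particles apart and make them less adhesive.

For the dose, I need C = Nρπd³/6. With an electron microscopy diameter of 70 nm and a density of 1.8 g/cm³, a starting level of 9 × 10¹⁰ particles/mL comes to about 29 µg/mL. I will dilute the stock freshly, replace the medium with 1 mL per well of a 12-well plate, incubate for five hours at 37 °C under CO₂, wash twice, and fix.

One coverslip goes on the microscope first, since these conditions have little support beyond one cell line. I want separate spots and no large surface clumps. If there are clumps, I will reduce the dose. I will also check membrane integrity by lactate dehydrogenase release.

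Then I can record whole cells with 30 nm pixels and 130 nm steps, deconvolve, apply Otsu thresholds, and split signals by watershed. Only objects wholly within the filled membrane outline will count.

An object of width w may hold several carriers, so I will compare w/d for a chain, 0.91(w/d)² for a sheet, and 0.74(w/d)³ for a sphere. Blur exaggerates widths and bleaching hides dim carriers, so these are rough figures. The chemists will get object counts, a particle range, and that range multiplied by the loading, all labelled as applying to exposure with serum.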